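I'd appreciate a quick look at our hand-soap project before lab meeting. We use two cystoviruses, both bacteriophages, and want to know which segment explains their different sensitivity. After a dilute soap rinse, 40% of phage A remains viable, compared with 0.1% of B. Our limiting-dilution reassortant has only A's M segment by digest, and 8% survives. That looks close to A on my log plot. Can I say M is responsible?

Not yet. A stock containing about one-fifth A-like phage would give that survival whichever segment caused it. Dilution cloning can leave such a mixture, and digests can miss it, along with new mutations.

Sequence every segment of the batch you rinsed and of both parents. Examine the traces for double peaks where the parents differ, and note any new changes. One-fifth is near Sanger's limit, so also pick several fresh plaques, genotype them and repeat the rinse. Name M once survival consistently accompanies it in verified clones, including independently derived ones.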